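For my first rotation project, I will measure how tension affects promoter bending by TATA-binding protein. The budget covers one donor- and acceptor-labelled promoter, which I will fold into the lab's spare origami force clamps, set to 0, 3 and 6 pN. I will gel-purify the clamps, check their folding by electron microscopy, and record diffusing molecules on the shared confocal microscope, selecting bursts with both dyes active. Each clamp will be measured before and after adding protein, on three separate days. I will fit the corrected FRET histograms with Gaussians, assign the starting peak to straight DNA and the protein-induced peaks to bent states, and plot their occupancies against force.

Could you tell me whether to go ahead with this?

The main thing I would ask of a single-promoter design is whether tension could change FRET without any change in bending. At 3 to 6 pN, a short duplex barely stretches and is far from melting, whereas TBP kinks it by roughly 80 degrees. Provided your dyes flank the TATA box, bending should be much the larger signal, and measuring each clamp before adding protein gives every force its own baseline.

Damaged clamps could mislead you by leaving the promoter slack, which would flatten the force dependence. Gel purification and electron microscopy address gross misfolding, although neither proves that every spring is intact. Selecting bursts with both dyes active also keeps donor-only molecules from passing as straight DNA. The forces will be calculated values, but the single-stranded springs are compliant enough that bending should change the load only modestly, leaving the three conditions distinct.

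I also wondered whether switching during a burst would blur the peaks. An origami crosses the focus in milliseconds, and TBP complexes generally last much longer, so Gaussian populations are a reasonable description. A good fit does not identify a population, however, so you need to ask what bending looks like with the carrier taken away. None of your samples shows that. The reason it matters here comes from a limited set of experiments, and no argument would predict it: protein and origami together can give a reproducible middle peak, at an efficiency of roughly 0.4 to 0.5, that free DNA lacks. Its origin is unsettled, but it seems not to represent bending. Protein-free clamps would miss it, and including it would exaggerate bending most where the true fraction is smallest.

Before assigning peaks, measure the promoter you are already buying as a simple duplex, with and without protein, under the same conditions as the clamps. Treat a middle component as fixed background only if the duplex lacks it and it stays level at 0, 3 and 6 pN, because a real bent complex can have similar FRET. Then plot bent area divided by bent plus straight area against force.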